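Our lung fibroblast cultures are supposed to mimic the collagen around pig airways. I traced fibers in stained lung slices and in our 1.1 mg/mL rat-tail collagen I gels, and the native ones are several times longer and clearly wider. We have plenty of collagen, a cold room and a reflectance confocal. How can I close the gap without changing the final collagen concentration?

The usual first attempt is to let the gels set in the cold room, but 4 °C coarsens collagen less than strong macromolecular crowding does. Although you might expect crowding to seed many tiny fibers, at high occupancy it builds the bundles you need.

Choose 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. The final dose in mg/mL is occupancy × M / (2.52 × R³). With occupancy 1, molar mass 8000 g/mol and hydrodynamic radius 2.5 nm, that is about 200. Bracket this value because the radius is cubed.

Bring 2.25 mg/mL collagen to pH 7.5 and add one volume of double-strength PEG in PBS, which preserves your final concentration. Allow one hour at 37 °C, followed by two PBS washes.

The supporting evidence is narrow, so compare reflectance images with your slices using one ridge-detection routine. If you overshoot, switch to 35–300 kDa PEG, recalculated for equal occupancy. Fibers become shorter and thinner, possibly from increased viscosity, while staying coarser than uncrowded ones. Bundling also stiffens gels, so measure that before crediting fibroblast behavior to architecture.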